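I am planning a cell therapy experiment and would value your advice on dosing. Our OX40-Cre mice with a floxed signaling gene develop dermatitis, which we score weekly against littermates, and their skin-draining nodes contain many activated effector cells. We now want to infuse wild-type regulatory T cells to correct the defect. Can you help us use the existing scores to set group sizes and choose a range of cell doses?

Rebuild the model in Cre-negative recipients before you calculate doses or group sizes. Your driver also deletes in the epidermis and hair follicles of healthy mice, so the existing scores may largely measure a keratinocyte disease. Infused cells cannot restore the gene there. Failure would tell you little, and improvement might reflect only suppression of secondary inflammation.

Irradiate congenically marked hosts and supply Cre-positive flox/flox marrow, with Cre-positive, target-wild-type marrow as the comparison. Check reconstitution after eight to twelve weeks and follow the skin. Choose Rag-deficient hosts if leftover regulatory cells might protect them. In parallel, reconstitute mutants and controls with normal marrow.

If mutant marrow brings dermatitis with it, confirm with a large transfer of purified T cells, then base your power calculation and dose range on those recipients. If dermatitis stays with the mutant hosts, reconsider the premise of the therapy.

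Epidermal deletion has been shown for only one floxed gene, so test yours in sorted keratinocytes now. An intact allele there could make your current scores usable.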